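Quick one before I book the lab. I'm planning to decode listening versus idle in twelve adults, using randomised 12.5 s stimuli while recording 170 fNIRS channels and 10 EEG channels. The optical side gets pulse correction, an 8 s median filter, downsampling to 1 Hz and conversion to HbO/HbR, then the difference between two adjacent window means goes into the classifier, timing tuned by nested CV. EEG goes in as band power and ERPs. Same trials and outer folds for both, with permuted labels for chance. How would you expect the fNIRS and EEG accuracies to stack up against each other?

The two-window difference stands out, because it reduces each channel's haemodynamic response to one number per chromophore, while EEG gets both spectral and evoked features. That would shortchange fNIRS if much of the distinction lay in the finer shape of the response. Here, though, a 12.5 s stimulus produces a slow rise over roughly 5–8 s followed by a plateau, and the main question is whether that rise happened. A difference of means captures this well and cancels the baseline offset. Nested CV takes care of window placement, and you keep the spatial pattern across 170 channels, so I'd keep the feature.

I'd expect both to beat permuted chance comfortably, with EEG probably somewhat ahead. As rough guesses, think 80–90% for EEG and 70–85% for fNIRS. Sound onset gives a strong evoked response and band power adds sustained information, whereas single-trial optical responses compete with scalp blood flow and slow blood pressure waves. The order could reverse in some people, so compare the paired accuracies across your twelve participants. Go ahead and book the lab.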